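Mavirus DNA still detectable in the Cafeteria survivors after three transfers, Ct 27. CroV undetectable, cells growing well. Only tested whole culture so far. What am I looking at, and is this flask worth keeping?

Keep it. You most likely have survivors carrying integrated mavirus, which can persist in the Cafeteria genome without CroV. Carryover is still possible, since three 1:10 transfers add only about ten cycles.

Run qPCR on washed cells and 0.2 µm filtrate, with and without DNase on the filtrate. Steady copies per cell over further transfers favour integration, while a DNase-resistant filtrate signal that falls with dilution means leftover particles. Include the uninfected parent, because Cafeteria can already carry related elements.

Cryopreserve some now and isolate single-cell clones, as perhaps only a fraction are carriers. Challenge positive clones with CroV and look for rising mavirus DNA, which shows reactivation, although the infected cells will still die. Sequencing a host-mavirus junction would confirm integration.

Freeze clones that reactivate as your mavirus archive, since free particles may not survive freezing. Check that a thawed vial yields virus with CroV, and expect to need one round of amplification.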